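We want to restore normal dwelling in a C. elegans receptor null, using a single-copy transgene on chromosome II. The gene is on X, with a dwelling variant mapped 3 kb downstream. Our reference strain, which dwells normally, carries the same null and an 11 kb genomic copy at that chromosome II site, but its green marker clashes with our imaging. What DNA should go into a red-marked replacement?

A variant beyond the gene can signal a sprawling locus whose invariant parts never show up in a cross. Rescue may then take overlapping clones with long flanks, trimmed afterward, probably because short ones miss enhancers or become silenced.

For that to happen, something essential must lie outside the short construct. Your reference strain excludes this: 11 kb, away from its native surroundings, already supports normal dwelling in the same null.

Put that same fragment into the same site with the red marker. Verify the insertion as usual, and compare dwelling with the reference strain and a marker-only null.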